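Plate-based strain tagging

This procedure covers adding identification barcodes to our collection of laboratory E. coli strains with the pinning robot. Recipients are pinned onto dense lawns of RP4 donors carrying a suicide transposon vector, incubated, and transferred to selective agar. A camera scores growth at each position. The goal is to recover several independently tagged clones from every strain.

Use a vector that expresses trbK in the recipient. Ordinary suicide vectors lack this entry-exclusion gene, so dense donor lawns can kill recipients through repeated mating.

1. Place the cassette inside the transposon, because it protects only when delivered. It will persist and may hinder later RP4 matings.
2. Pilot both vectors on dense and diluted lawns, with equal inocula and times, because the benefit varies.
3. Counterselect donors and count survivors against donor-free spots, because selective-plate images cannot reveal killing.
4. Adopt the condition giving the most tagged cells per spot, because percentages conceal losses.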